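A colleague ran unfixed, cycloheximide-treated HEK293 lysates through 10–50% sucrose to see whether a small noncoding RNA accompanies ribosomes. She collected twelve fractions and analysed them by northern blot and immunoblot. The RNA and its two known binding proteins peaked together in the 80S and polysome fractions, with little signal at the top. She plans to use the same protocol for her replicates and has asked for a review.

Her protocol is suitable, and she should run the replicates as planned.

Native gradients mislead when a fragile complex comes apart during lysis or the spin. The RNA then appears in light fractions, often separated from its protein partners, even though the ribosome profile looks excellent. That situation calls for titrating formaldehyde to around 2% and sonicating the fixed cells.

Here the RNA reached the 80S and polysome fractions together with both partners, and little remained at the top. The complex evidently survives the procedure. Fixation would broaden her peaks, hinder lysis and risk capturing bystanders, with no loss to correct.

She should keep the lysates cold, maintain cycloheximide throughout, and assign fractions using rRNAs or ribosomal proteins. For each replicate, she can divide the RNA signal at 40S and heavier by the sum across all fractions. The result should be described as comigration, since another large particle could sediment similarly. To support physical association, she can pull down aptamer-tagged RNA beside an aptamer-only control and blot for ribosomal proteins.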